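A neuroanatomist would naturally assume that a labelling mixture that works in one brain region will work in the next. Yet a trigger vector diluted for the hippocampus can leave infected Purkinje cells invisible, probably because too few copies arrive to start the fluorescence switch.

Membrane biochemists can be caught out too. Vesicles that the complex HOPS readily links may show nothing with the related CORVET, which needs more of a signalling lipid as well as the right background lipids. Inherited conditions can conceal real activity altogether.

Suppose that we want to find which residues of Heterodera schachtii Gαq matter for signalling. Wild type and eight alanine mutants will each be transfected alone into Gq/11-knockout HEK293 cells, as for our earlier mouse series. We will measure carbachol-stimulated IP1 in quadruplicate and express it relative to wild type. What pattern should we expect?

There may be no pattern. The mouse series supplies the inherited conditions, and even the nematode wild type may sit at background, like an unlit Purkinje cell. Harmless and damaging substitutions would then look alike, and the ratios would be noise.

The particular remedy has to be learned. Neither the chaperone RIC-8A nor extra M3 receptor need restore any signal alone, whereas together they can. Give every construct both from the beginning, using 2 µg RIC-8A and 0.6 µg M3 with 3 µg Gαq and 2.4 µg vector per 10 cm dish. Because results differ among groups, first test wild type with neither, each and both, against matched dishes without Gαq.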